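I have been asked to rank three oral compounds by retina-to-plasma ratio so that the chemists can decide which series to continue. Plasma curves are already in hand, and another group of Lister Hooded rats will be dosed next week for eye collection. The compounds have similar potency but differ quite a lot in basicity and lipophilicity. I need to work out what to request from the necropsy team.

These rats have pigmented eyes, so with fresh dissection I might simply rank melanin binding, through pigment stuck to the retina. I will request fluid sampling in situ, followed by 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature, so that the retina peels off more cleanly.

Leaching should be modest, but that rests on few drugs, and unequal losses could reorder my ranking. For each compound, I will check 100 × fixed/fresh concentration in paired, unseparated posterior walls, accepting that this cannot reveal shifts between layers.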